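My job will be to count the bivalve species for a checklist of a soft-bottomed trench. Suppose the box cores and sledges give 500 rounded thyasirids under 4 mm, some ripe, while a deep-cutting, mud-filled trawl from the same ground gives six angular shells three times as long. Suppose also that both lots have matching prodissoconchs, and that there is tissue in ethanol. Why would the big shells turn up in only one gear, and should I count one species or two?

I could easily list one animal twice here. Cores and sledges can take small trench thyasirids by the hundred and miss the large individuals, and small shells can be less angular, with a weaker lunule and posterior sulcus. Ripeness doesn't make my small lot a separate species, since growth can continue after breeding begins.

I can't say why the catches would differ. Perhaps big animals burrow beneath the sledge and the sieved layer of the cores. Perhaps they are scarce or clumped, and the trawl's track happens to cross them. Even the trawl's advantage rests on little evidence, so I won't claim that these six lived deeper.

What I need is their identity. The matching prodissoconchs favour one species, and I'll try DNA as a further check. I'll also search the trawl residue and related species' jars for intermediates, measure the series to 0.1 mm, and describe both forms with their gear noted. Unless those checks separate them, I'll count one species and extend its size range to include the large shells.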